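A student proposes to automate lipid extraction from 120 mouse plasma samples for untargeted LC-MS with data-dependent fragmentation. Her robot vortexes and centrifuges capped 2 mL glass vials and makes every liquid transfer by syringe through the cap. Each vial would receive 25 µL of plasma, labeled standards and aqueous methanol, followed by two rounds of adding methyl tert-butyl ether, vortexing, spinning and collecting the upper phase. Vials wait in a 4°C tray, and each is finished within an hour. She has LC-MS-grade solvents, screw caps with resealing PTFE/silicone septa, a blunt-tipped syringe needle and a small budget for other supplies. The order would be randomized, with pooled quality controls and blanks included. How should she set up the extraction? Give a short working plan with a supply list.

The chemistry is a standard ether extraction, so the question is what automation changes. Lipid degradation should be modest within an hour at 4°C. Glass avoids most plastic leachables, and the ether phase lies on top, clear of the protein pellet. Syringe carryover should yield to ordinary solvent washes and would show in the planned blanks.

The septum is less reassuring. Its PTFE face protects the silicone only while intact, and the blunt needle will tear that face on the first addition. Subsequent vortexing can wash ether over exposed silicone, while each further puncture can push fragments into the vial. Ether swells silicone and extracts siloxane oligomers, which ionize well and can elute among lipids. Blanks would identify them, but subtraction cannot recover suppressed signals or fragmentation scans spent on contaminants. The severity is uncertain, although some leaching is likely.

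Pre-slit septa would still expose silicone, and replacing caps after each puncture defeats the automation. Plain PTFE septa remove the source but do not reseal. That trades contamination for possible evaporation or splashing. Cold vials, a low fill and an hour's processing should limit both, and labeled standards added beforehand largely correct for volume loss. The trade favors plain PTFE.

The supplies are silicone-free PTFE septa with matching caps for extraction and collection vials, 2 mL glass vials, glass inserts, labeled standards, and LC-MS-grade methanol, water, ether and isopropanol. Before committing plasma, a few blanks should go through the complete puncture and vortex sequence, with weighing to check losses and LC-MS to check background.

For each sample, combine 25 µL of plasma with standards, 150 µL of methanol and 100 µL of water. Add 500 µL of ether, vortex below cap height, spin and collect 350 µL of the upper phase. Repeat with 350 µL of fresh ether, pool the collections, dry under nitrogen and reconstitute in isopropanol and methanol. With the pilot clean, run all 120 under plain PTFE, keeping the planned randomization, pooled controls and blanks.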